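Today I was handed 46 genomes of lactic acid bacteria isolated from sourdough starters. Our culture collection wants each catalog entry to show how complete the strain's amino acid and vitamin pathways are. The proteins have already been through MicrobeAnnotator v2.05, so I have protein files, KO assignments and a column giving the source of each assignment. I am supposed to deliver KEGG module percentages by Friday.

My first thought was to keep the rows sourced from KOfam, but that label guarantees too little. Some profiles have no bit score threshold, and this version accepts any match to them, however poor. One chance match could credit a strain with an entire short pathway.

The essential job is therefore to open the metadata for the KOfam release we used, list the KOs lacking numeric thresholds, and delete them from every strain. Modules that depend on them will read "unassessed" in the catalog. Other hits stay if they meet their thresholds.

I also want the real enzymes that fell short. For each unannotated protein, I will collect unfiltered hits with e-values at most 1e-5 and scores at least half their thresholds, assigning a KO only if they all name the same one. Then I can calculate completeness from each protein's accepted hit with the lowest e-value.

A recovered enzyme might use a related substrate, so before an entry rests on one, I will inspect its alignment, domains and neighboring genes.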